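Finding almost no complex in the supernatant, you might decide that the immune protein BAFF had failed to bind its soluble receptor, atacicept. In fact, the complex precipitates on ice, for unknown reasons, and a cold spin puts it in the pellet.

A flattened retina can mislead too. Dissection removes some of the edge, where cells are sparse, so even flawless counting gives too low a total and too high a density. In both preparations, what is removed differs from what is kept.

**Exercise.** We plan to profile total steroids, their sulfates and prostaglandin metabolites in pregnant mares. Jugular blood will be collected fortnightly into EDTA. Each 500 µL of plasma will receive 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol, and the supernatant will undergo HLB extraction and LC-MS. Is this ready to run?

**Solution.** The plan discards precipitated protein, and anything attached can leave with it. That pellet could hold the target, as with BAFF, and remove it unevenly, as with the retina. Strongly bound hormones might then seem scarcer than they are. Rewarming rescues BAFF, but will not reverse this precipitation, so intervene beforehand.

In the plasma tested so far, brief proteinase K digestion improves recovery, probably by freeing bound analytes, while phosphoric acid can reduce it. For mares, the benefit needs testing. Split a plasma pool and digest half with 0.4 mg/mL enzyme and 5 mM CaCl2 for 15 minutes at 37 °C. Precipitate both halves, load onto HLB at 25% methanol, and compare raw endogenous peak areas alongside an enzyme blank. Adopt digestion if yields rise.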